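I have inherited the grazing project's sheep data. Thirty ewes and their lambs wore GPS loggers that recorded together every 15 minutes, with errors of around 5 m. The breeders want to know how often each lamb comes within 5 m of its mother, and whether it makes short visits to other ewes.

I need interpolated tracks to catch those visits. However, a lamb's fitted path ignores its mother's, and neither has to touch the fixes. Inseparable pairs have little to gain and plenty to lose, so their bonds could look weaker.

I will predict every minute, count quarter-hours containing any approach within 5 m, and subtract each pair's raw count. Having fifteen chances does not protect me, because an offset can last the whole window. Wherever the difference is negative, I will inspect predicted separations at the recorded contacts and give the breeders both rates.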